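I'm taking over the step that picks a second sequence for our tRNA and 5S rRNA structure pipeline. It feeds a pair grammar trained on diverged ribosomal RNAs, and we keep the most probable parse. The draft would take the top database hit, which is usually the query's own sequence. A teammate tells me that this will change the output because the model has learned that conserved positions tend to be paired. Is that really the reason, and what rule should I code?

That explanation is possible, but nobody has shown it to be the cause. What I can rely on is the behavior. When tRNA or 5S rRNA is its own partner, this kind of grammar calls around 20% more pairs and gains no correct ones on balance. Relative to the single-sequence grammar, sensitivity is about unchanged and positive predictive value (PPV) is down by roughly 10 points. My code comment will describe that behavior, and the selection rule doesn't need a mechanism.

The main job is to replace the top-hit rule. I'll calculate each homolog's identity to the query, drop exact matches, and prefer candidates at 55–80%. Those should be worth about 20 points on both measures compared with folding alone. Failing that, I'll look within roughly 40–90%, where sensitivity still improves. Hits over 90% or under 25% offer hardly any sensitivity gain. Queries with nothing but identical hits will go to the single-sequence grammar.

Next comes the benchmark. Both grammars must be trained on the same structures, and only the query gets scored. I'll pool counts over queries, then compute sensitivity as correct over reference pairs and PPV as correct over predicted pairs. The log will show both, since the draft rule would look fine on sensitivity. I'll also log sensitivity divided by PPV, which gives predicted pairs per reference pair.

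To see how our own build behaves, I'll run RNAs with known structures singly and as self-alignments, and bootstrap both scores. Lower PPV with steady sensitivity confirms overcalling, so exact matches stay banned. No drop in either means no sign of the bias, and I can carry on. A large loss of sensitivity sends me into the implementation to look for a fault. Until that test runs, the ban stays.

The rule I'll commit is to choose a moderately diverged homolog, and to fold the query alone when all its hits are identical.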